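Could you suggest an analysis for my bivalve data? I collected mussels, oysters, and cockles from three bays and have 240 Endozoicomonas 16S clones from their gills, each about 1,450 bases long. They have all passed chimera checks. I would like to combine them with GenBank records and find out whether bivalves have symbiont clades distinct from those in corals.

Most people would put everything into one tree, but that can group Endozoicomonas by divergent gene copies carried within the same cell. You could get convincing bivalve clades merely because your libraries and the coral records sampled different copies.

Start with complete genomes. Align their individual 16S copies with your data and identify blocks that separate copies within several strains. Score both your clones and the GenBank records at those blocks, leaving out uncertain calls. Proceed with the type commonest among references. Be prepared to set aside something like a third, check which hosts bear that loss, and run any other plentiful type on its own.

Realign with Hahella and Zooshikella, then obtain likelihood, parsimony, and Bayesian trees. As many as two in three splits may still differ, so take their strict consensus. Trust bivalve clades only if they remain, especially those covering several animals and bays.

How much mixing copies distorts a tree is not well measured. You can inspect its effect by coloring your unfiltered tree by type and host.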